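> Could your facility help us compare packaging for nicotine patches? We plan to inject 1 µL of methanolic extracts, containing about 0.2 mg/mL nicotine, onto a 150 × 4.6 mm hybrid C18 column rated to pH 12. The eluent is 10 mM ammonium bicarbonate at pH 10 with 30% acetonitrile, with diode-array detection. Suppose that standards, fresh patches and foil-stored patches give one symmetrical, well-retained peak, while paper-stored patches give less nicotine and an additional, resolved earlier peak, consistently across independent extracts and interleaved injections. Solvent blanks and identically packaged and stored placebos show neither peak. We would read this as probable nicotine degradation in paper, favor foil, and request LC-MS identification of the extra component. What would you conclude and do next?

An extra early peak beside a basic analyte makes me wonder first whether the chromatography created it. Methanol is a stronger solvent than this eluent and can distort peaks, but 1 µL is tiny for a column holding roughly 1.5 mL of liquid. The load is only 0.2 µg, so overload is implausible too. I know nicotine's higher pKa is about 8, which leaves it almost entirely neutral at pH 10, and the column tolerates that pH. Besides, any of these problems should also affect the standards and foil samples, which give one symmetrical peak.

Could the component come from the paper, its ink or ageing adhesive? The identically packaged and stored placebos should then show it, and they don't. Carryover and drift fit poorly with clean blanks and interleaved injections, while independent extracts argue against a preparation accident. Degradation in the vial or alkaline eluent would not readily single out one packaging group.

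Then there is volatility. Free-base nicotine can evaporate through paper or soak into it, so some of the missing drug may have left intact. That possibility survives, but it cannot by itself explain a new peak that appears only when nicotine and paper storage occur together. It limits how much of the loss I can assign to degradation, especially since the unknown's UV response may differ from nicotine's. Does it change the decision? The proposed reading claims only probable degradation, and foil is the better package whether nicotine escapes, reacts or does both.

Chemically, the pattern makes sense. Paper admits oxygen and moisture, and familiar oxidation products such as cotinine and nicotine N-oxide are more polar and should elute earlier here. Retention alone cannot name the compound, but that is the purpose of the LC-MS request, and ammonium bicarbonate is volatile enough for the method to transfer directly.

I am fairly confident that nicotine degrades in the paper-stored patches, and more confident still that foil preserves it better. I would accept the work as proposed, favor foil and send the extra component for LC-MS identification.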